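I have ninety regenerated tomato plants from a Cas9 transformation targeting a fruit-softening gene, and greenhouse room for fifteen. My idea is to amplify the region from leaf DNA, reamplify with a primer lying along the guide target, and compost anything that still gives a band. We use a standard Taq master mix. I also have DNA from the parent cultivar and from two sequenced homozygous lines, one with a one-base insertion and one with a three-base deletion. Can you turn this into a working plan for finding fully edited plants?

Calibrate before composting anything. With the usual 1.5 mM MgCl₂, Taq can extend your primer on alleles carrying tiny indels, so you could discard the very plants you want.

1. Make 400–500 bp outer products from the parent and both mutant lines. End your 20-base inner primer on the first PAM base, which can help reject nearby insertions.
2. Try an annealing gradient in your master mix, including 62–65 °C, with 16–30 cycles. This can be enough in plants, but experience varies between labs, so let your mutant lines decide.
3. Test magnesium at the same time. Supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, with 200 µM dNTPs and 0.5–1 ng outer product per 25 µl. Anneal near or above the Tm for 40–45 cycles. Expect any useful window to be tight, around 0.8–1.0 mM.
4. Adopt a setting where the parent amplifies in three repeats and neither mutant does. Dilute parent into mutant template to see whether about 1% remains visible.
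5. Screen under standard and selective conditions with parent controls. Keep plants with an outer product but no selective band, and sequence them, since in-frame changes may preserve function.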